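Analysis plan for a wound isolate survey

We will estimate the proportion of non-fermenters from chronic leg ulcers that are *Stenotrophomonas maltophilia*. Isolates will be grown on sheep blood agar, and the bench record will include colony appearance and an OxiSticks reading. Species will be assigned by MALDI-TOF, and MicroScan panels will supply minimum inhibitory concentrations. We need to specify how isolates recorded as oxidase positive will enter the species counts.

All isolates will be counted under their assigned species, whatever their oxidase reading. A positive reading can cause *S. maltophilia* to be misnamed when it is entered into a MicroScan biotype code and that code supplies the identification. Here the names come from MALDI-TOF, which takes no oxidase entry, so a second oxidase product would change nothing in the counts.

We will apply the instrument's usual acceptance criteria, divide the number of *S. maltophilia* isolates by the total number of non-fermenters, and report that proportion with its confidence interval.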